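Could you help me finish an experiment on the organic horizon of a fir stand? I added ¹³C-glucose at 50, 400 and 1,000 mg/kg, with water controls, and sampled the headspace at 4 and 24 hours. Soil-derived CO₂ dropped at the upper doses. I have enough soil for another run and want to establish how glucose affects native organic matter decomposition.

Reporting slower decomposition could get the direction wrong, because microbes may respire glucose while degrading more organic matter for nitrogen.

Rerun with parallel ¹⁵N pool dilution. Give matching jars, including controls, about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl. Extract at 0, 4 and 24 hours, measuring ammonium-N (M) and its atom% excess (E). Gross mineralisation over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with controls. If mineralisation climbs while native respiration drops, report decoupling. If both drop, a slowdown is better supported. Evidence across soils is thin, so either could happen.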